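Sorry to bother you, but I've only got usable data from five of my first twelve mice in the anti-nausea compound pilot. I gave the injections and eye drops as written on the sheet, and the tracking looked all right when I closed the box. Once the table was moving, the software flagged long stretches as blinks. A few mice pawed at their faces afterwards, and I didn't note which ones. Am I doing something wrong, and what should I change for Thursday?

You may well have done everything right. My best guess is that the pupils widened once the box was dark, and the software called them blinks. Several anti-nausea drugs block muscarinic receptors, which opposes constricting drops and can also dry the eyes.

Before Thursday, watch a few flagged stretches, and ask your supervisor whether the compound is antimuscarinic and whether the failures were mostly treated mice.

- If the eye is open with a huge pupil, check that the drops are fresh and have about 15 minutes to work. If only treated mice fail, don't give more of the same drops, since absorption could affect the results. If the compound is antimuscarinic, ask about pilocarpine plus brimonidine 0.2%/timolol 0.5% (Combigan) for every mouse, including controls, which also weakens the muscle that widens the pupil. This needs protocol approval and a small pilot, as it can sedate and may not work with your compound. Otherwise, ask about tracking the visible pupil edge or using magnetic tracking.
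- If the lids really close, suspect irritation, which fits the pawing, or drowsiness from the compound. Use a small drop, wick away the excess and keep recordings short. Show the vet any red, cloudy or persistently squinting eye before reusing that mouse.
- If the pupil looks normal but drops out at the same point in each turn, check for a moving reflection or loose camera or headpost, then adjust the threshold.

On Thursday, start with one vehicle and one treated mouse. Watch each for five minutes in darkness, then during a short rotation, before running the rest. Note injection time, drop time and pawing for every animal.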